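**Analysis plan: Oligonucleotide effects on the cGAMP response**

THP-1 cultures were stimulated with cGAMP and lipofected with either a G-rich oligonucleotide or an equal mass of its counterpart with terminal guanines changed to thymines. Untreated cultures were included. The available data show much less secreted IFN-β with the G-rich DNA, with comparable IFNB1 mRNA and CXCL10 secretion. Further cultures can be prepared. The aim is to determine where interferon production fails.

The telling detail is that interferon protein falls while its message persists, and CXCL10 is the only evidence that other proteins are being made. Because CXCL10 can evade a global translational block, we will not use it as a health control or normalizer.

The primary outcome will be polysome abundance at about eight hours. Cultures will receive 100 µg/ml cycloheximide before cytosolic lysates are separated on 10–50% sucrose gradients. We will compare polysome-to-monosome area ratios at 254 nm between oligonucleotides and report viability alongside them.

The transcript outcome will come from RT-qPCR of four fractions, each given equal foreign RNA before extraction. A fraction's share will equal its 2^(Ct_spike − Ct_target) divided by the sum of all four values for that transcript.

We will conclude shutdown with selective escape if polysomes decline, IFNB1 redistributes to lighter fractions and CXCL10 redistributes to heavier ones. Normal translation will redirect the work to secretion, protein stability and assay interference. Neither outcome will identify the sensor or be extended to plasmacytoid dendritic cells.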